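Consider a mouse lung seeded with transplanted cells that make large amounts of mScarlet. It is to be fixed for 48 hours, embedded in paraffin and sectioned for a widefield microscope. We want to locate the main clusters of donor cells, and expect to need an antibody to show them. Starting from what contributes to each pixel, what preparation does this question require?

Strongly expressed mScarlet can retain visible fluorescence in paraffin lung sections. Thus, at fixed settings:

Measured brightness = surviving reporter signal + background.

Assume that a matched reporter-negative lung has the same background. A clear, cell-shaped excess then locates the reporter, and antibody amplification is unnecessary for those clusters.

The surviving signal differs between labs and can approach zero despite strong expression, so verify the pattern by immunostaining in your own setup. Therefore dewax, rehydrate, mount with DAPI and image against the negative lung first, retaining an adjacent section to stain when the excess is small or absent.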